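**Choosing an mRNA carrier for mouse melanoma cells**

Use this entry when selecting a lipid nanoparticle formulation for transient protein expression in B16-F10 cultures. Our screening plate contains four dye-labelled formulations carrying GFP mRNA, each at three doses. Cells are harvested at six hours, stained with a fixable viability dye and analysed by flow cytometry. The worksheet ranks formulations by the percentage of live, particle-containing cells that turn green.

1. Before ranking, plot singlet forward versus side scatter for treated and untreated wells, and overlay the particle-positive, GFP-negative events. Particles can generate damaged cells with lower forward scatter, ordinary uptake and almost no expression, making toxicity resemble poor endosomal escape.

2. Add propidium iodide (5 µg/mL) and titrated Annexin V to unfixed cells in calcium-containing binding buffer. Leave for 15–30 minutes at room temperature away from light, dilute with buffer and read without washing. These probes can reveal damage that fixable dyes miss. If colours overlap, use parallel wells with unlabelled particles and non-fluorescent cargo.

3. Trust the fixable dye alone only if it matches these probes on particle-treated cells. Heat-killed controls cannot show this. The mismatch is established only for eFluor 450 at 1:2,500 in HeLa, so ours needs checking.

4. Rank using stain-negative cells in the main scatter population. List frequency, uptake and GFP for both populations so that harsh formulations remain obvious.

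5. Repeat at every dose and harvest time, with absolute counts, because damage varies and cells can be lost.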